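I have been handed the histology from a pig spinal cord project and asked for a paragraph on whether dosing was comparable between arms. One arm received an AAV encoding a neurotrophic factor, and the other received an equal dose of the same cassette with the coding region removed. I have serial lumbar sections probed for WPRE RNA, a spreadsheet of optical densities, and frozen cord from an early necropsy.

I should base the paragraph on labeling extent and vector DNA. With nothing to translate, the control RNA will probably give faint dots while the therapeutic RNA floods cell bodies, so the spreadsheet could suggest a dosing shortfall that never happened. I would expect that even with extra control vector.

I'll outline where labeled cells occur, counting dotted ones, and calculate the share of ventral horn enclosed. Then I'll compare vector genomes in the frozen cord. I'm extrapolating from thin rodent evidence, so I'll check the cellular patterns myself first.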